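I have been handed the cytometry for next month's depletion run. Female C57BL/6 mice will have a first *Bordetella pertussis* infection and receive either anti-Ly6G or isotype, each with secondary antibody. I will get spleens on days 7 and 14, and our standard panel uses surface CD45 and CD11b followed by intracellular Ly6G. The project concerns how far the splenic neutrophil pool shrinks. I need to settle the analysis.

My first thought is whether one neutrophil gate is enough. It can mislead in the nose of these mice, where this regimen lowers Siglec-F+ cells more steadily than Siglec-F− cells and a sum can hide the ones left behind. Not every lab gets the same result, so for a nasal project I would check both populations myself.

But these samples are spleens, and the conclusion stops at the spleen. Siglec-F+ neutrophils are scarce there in both treated and control animals, so the total is essentially one subset already. Splitting it would add little. The injected antibody will still cover surface Ly6G, and our intracellular step already deals with that.

I will gate single CD45+ CD11b+ Ly6G+ cells and calculate absolute numbers per spleen. For each day, I will report 100 × (1 − mean treated count / mean control count) with its confidence interval, describing it as splenic depletion. I am keeping the standard panel and using total counts.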